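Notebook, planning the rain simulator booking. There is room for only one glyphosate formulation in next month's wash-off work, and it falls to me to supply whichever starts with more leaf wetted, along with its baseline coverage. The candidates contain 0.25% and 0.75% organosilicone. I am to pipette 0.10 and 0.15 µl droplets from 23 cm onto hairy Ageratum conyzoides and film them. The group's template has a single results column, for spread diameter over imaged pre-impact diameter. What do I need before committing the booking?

That column would send the wrong candidate forward. On this weed, pipetted glyphosate scores lower at 0.75% than at 0.25% while ending up over something like a tenth to a third more leaf. I suspect the denominator, since air bubbles enlarge falling droplets and turn up more often with extra surfactant. My baseline needs to be in square millimetres anyway.

First I will film about 20 droplets of each candidate at 0.15 µl and 23 cm. Liquid alone should measure (6V/π)^(1/3) across for volume V, or 0.660 mm. If clear droplets disagree, I will check the calibration and weigh a batch.

If I find bubbles, switching to area leaves another problem, because such droplets can land as films and burst outward. I will try changing my pipetting or setting them aside, then confirm delivery by mass. If the spray we are imitating also contains bubbles, they stay in and I report area per microlitre.

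Then I will outline settled footprints at matched volume, height and time. The candidate with the larger area gets the booking.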